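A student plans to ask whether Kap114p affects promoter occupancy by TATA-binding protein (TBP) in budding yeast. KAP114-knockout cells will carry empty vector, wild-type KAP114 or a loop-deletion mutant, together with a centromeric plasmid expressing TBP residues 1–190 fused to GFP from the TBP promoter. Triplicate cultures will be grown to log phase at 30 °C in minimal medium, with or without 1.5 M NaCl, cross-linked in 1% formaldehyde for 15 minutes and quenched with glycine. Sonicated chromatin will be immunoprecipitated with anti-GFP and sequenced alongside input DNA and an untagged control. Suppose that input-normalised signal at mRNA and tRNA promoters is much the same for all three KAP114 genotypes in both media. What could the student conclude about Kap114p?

Let's start with what the antibody pulls down, because the comparison only works if the GFP fusion behaves like TBP. Yeast TBP has 240 residues, and its conserved core runs from about residue 61 to the end. That core consists of two repeats, which together form the saddle that sits on DNA. If we stop at residue 190, we remove the last 50 residues, including much of the second repeat's DNA-binding surface and one of the phenylalanines that kink the DNA. We should expect a protein that folds poorly and cannot bind promoters normally. The cells will still grow, because their chromosomal TBP is intact, but that protein is untagged and invisible to our immunoprecipitation.

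Could partner proteins recruit the fragment anyway, particularly at tRNA genes, where TBP arrives as part of TFIIIB? That is unlikely, since Brf1 and the other partners also recognise the folded core.

We might nevertheless see peaks. Highly transcribed loci, including tRNA genes, are prone to nonspecific ChIP enrichment. Input normalisation does not remove this, and an untagged strain does not reproduce the incidental cross-linking of a GFP fusion. Such background could easily look alike across all three genotypes and both media, whatever Kap114p does to real TBP.

So the student can conclude nothing about whether Kap114p, or its loop, affects TBP occupancy. The likeliest reading is that we are comparing background with background. We should repeat the experiment with full-length TBP, residues 1–240, carrying a tag shown to support growth when it is the only copy, or use an anti-TBP antibody against the endogenous protein. Before sequencing, we should confirm by ChIP-qPCR that active promoters and tRNA genes are strongly enriched over silent regions and a nuclear GFP control. Adding spike-in chromatin would then let us detect a genome-wide change in occupancy as well.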